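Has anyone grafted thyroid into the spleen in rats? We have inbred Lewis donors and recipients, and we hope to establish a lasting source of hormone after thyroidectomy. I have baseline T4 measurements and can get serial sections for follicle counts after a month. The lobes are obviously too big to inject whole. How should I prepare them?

Pilot several fragment sizes at equal total mass, including the largest you can inject safely. Resist mincing everything finely for oxygen's sake. In mouse spleen, blood supply returns in roughly two days, and 0.5–0.7 mm pieces generally persist while 0.2 mm pieces tend to be lost, probably through follicle damage. The working choice there is 0.7 mm through 20G, since the tissue compresses to fit the slightly smaller bore. Reports are mixed and rats may differ, so let bleeding and four-week follicle counts determine your size.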